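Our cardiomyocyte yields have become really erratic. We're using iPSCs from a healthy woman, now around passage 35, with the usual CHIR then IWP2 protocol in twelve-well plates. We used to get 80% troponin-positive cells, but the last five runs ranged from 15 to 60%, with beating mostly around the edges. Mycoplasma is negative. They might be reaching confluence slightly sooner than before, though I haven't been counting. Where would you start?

I'd start with seeding density. Faster growth and beating at the edges suggest the wells are too dense for your CHIR dose. Count the cells and seed one twelve-well plate at 0.2, 0.4, 0.6 and 0.8 million per well, two days before induction, against your usual CHIR concentration and 2 µM either side. Keep volumes and IWP2 timing exact, photograph the wells at day zero, and score troponin around day 12.

The next suspect is the line itself, since faster growth at passage 35 can mean a variant is taking over. Thaw an early vial now, and test the current cells by SNP array or copy number qPCR, because G-banding usually misses the common 20q11.21 gain. Female lines also undergo erosion of X inactivation, which can affect differentiation, so compare XIST by qPCR between passages. If either has changed, replace the culture.

Reagents come third. Use fresh CHIR and IWP2 aliquots, confirm that the early B27 is insulin-free, and check whether the trouble began with a new B27 or matrix lot.

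If the titration restores 80%, fix that seeding number. If only the early cells work, bank them and use each thaw for about ten passages. If both fail, change reagent lots. Meanwhile, four days in glucose-free medium with 4 mM lactate can enrich your middling runs.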